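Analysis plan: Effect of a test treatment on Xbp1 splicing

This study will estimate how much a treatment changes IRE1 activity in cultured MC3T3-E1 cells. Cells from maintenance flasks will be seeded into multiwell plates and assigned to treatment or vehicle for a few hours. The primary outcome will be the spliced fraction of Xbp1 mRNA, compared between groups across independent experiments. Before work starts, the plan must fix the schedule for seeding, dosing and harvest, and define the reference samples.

A same-day experiment would mistake recently passaged cells for resting ones and could understate the treatment effect. Replating alone, with or without trypsin, induces substantial Xbp1 splicing in MC3T3-E1 cells, peaking around 6 hours and resolving by 24. Vehicle wells expose this background but cannot restore the room for induction that it takes up. We will therefore seed a full day before dosing or taking any baseline sample. All groups will share one plating surface and time since plating, and the effect will be reported as treated minus vehicle spliced fraction.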